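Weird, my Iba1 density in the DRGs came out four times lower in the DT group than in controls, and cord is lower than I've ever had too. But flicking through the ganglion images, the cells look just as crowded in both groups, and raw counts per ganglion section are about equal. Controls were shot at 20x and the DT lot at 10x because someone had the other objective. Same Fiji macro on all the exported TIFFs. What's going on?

The fourfold difference is almost certainly a magnification artifact, since a 10x image covers four times the area of a 20x image. Your raw counts suggest that DRG macrophages were either spared or had already returned.

1. Most likely, the macro divides by the whole frame, so the same ganglion is diluted by four times as much area. Divide by a traced tissue outline instead.

2. If "density" means Iba1-positive pixels per frame, each cell covers a quarter as many at 10x. Use the positive fraction of the outlined tissue.

3. The scale may be wrong, as exported TIFFs often lose calibration. Simply applying the 20x scale to both groups would inflate DT density, though, so look for a correction applied twice.

To tell these apart, open one image per group, check pixel size under Image > Properties, and compare the area the macro used with a hand-drawn outline. Then rerun from the original files through Bio-Formats, with size filters in square microns.

Don't trust the cord figure yet either, because real depletion may be exaggerated by the same error or by a pixel-based size filter discarding cells at 10x. Check a few sections by hand, and for the final numbers, reimage both groups at 20x with identical settings.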